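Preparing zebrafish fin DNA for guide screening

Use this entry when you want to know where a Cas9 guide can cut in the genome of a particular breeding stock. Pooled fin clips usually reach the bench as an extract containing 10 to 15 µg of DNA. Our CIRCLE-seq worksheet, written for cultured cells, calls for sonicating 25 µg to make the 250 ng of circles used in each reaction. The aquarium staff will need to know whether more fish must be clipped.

1. Postpone further clipping. Scaling down the worksheet assumes its 1% recovery is unavoidable, whereas enzymatic fragmentation can return several percent.
2. Put 3.5–4 µg into EDTA-free buffer, because EDTA inhibits the enzymes.
3. Replace sonication with enzymatic digestion to about 300 bp, since this change can matter most for yield. Complete the circle preparation normally.
4. Divide circle mass by starting mass. Measure this recovery yourself, because the improvement is thinly documented and may vary.
5. Budget 250 ng per reaction, controls included, divided by recovery. Request more clips only if that exceeds your supply.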